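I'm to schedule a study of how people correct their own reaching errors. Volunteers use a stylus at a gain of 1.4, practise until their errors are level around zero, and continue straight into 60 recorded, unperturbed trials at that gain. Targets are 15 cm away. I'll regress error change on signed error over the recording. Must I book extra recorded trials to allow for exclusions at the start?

One fit across a whole series makes me ask whether it contains different phases, since a blend can obscure either. In thawed cartilage microtissues, a living interior can similarly mask a dead surface in the overall viability score.

Here the danger would be early trials spent learning the gain, whose large, one-sided errors lower the rate and make it necessary to isolate a steady-state window. But that requires learning within the recording. These volunteers will already have settled, and nothing changes when recording starts.

I'll book the 60 trials, fit them all with an intercept, and report the negated slope with its confidence interval.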